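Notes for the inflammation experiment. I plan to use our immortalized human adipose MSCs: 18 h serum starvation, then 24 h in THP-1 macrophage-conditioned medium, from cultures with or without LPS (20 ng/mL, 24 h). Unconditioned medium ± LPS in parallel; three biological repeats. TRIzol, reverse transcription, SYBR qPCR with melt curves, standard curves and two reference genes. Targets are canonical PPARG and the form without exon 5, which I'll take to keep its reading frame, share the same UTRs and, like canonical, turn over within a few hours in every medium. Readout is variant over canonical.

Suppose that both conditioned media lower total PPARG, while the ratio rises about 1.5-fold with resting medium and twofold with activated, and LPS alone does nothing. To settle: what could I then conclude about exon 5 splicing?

I could conclude that macrophage-conditioned medium shifts PPARG splicing towards exon 5 skipping, and more so after activation if 1.5-fold versus twofold holds across repeats.

Could falling transcription raise the ratio just by leaving a longer-lived variant behind? That needs old RNA to linger, but with both forms turning over within a few hours, almost everything measured at 24 h was made during treatment. An intact reading frame and shared UTRs also give little reason for selective decay. Lower transcription therefore reduces both forms together and cancels in the ratio.

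LPS alone does nothing, so the effect comes from macrophage conditioning. I'll report increased relative skipping alongside reduced total PPARG.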